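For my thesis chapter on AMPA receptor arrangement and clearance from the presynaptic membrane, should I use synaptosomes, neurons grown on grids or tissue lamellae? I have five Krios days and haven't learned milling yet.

I'd use synaptosomes, but take clearance from terminals with a sealed postsynaptic compartment (synaptoneurosomes), which tend to keep near-native spacing. Those with only an open postsynaptic patch are thinner and suit receptor arrangement, but their clefts can be roughly 30% wider even when the postsynaptic density looks preserved. Both need no milling, can be prepared and frozen in a day, and should give you the most usable clefts in five Krios days. Isolation can also perturb receptor organization, so frame your conclusions accordingly.

1. Homogenize fresh hippocampus or cortex and spin at 800 g for 10 minutes, leaving both classes in the supernatant. If you add a Percoll gradient, check that both survive. Wash into physiological saline, since residual sucrose reduces contrast. Aim for three independent preparations.

2. Apply 3 to 4 µL to glow discharged R2/2 grids with 10 nm fiducials, trying about 0.5 to 2 mg/mL protein. Screen on another microscope if possible.

3. Spend one Krios day on a pilot. Start around 2 to 2.5 Å per pixel, with dose-symmetric tilts to ±60° in 3° steps, 120 electrons per Å² in total and 3 to 4 µm underfocus. Choose edge-on clefts of both classes with intact presynaptic terminals, in ice under about 300 nm where possible.

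4. Process the pilot through to measurements before continuing. Follow each postsynaptic membrane through the volume and classify it as sealed, open or uncertain. Widening may depend on protocol, so compare classes within each preparation. Then use three days for collection, one per preparation, and keep the last in reserve.

5. Measure clearance from each receptor's tip to the segmented presynaptic membrane, along with local cleft width, and report each class separately. Check sealed widths against intact synapses before calling them native. Compare nearest neighbor distances against random placements on the same membrane area.

Neurons on grids are better if your lab already grows them reliably and you need native spacing in intact cells or controlled stimulation. Allow two to three weeks per culture, and expect more searching for thin synapses. Tissue lamellae are best when the question depends on a particular circuit or native surroundings, but learning high-pressure freezing and milling could take months, so I'd attempt them only with an experienced collaborator.

Your other big risk is receptor identity, because AMPA and NMDA receptors are hard to distinguish in individual tomograms. Plan on subtomogram averaging, ideally supported by an aliquot labeled with an AMPA receptor Fab carrying small gold. Measure clearance in unlabeled material, since the probe could alter it. If identity remains uncertain, reporting putative ionotropic glutamate receptors still makes a defensible chapter.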